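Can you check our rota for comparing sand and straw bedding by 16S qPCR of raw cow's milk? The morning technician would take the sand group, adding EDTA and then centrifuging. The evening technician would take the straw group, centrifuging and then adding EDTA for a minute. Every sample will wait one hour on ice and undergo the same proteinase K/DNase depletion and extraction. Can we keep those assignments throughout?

Unequal storage is the first thing most people would query, but all your samples wait the same hour.

What does differ between shifts is whether treatment comes before or after concentration. The same ingredients needn't give the same result when one sample meets them as a suspension and another as a dense plug. If that difference follows your groups, it becomes inseparable from their biology.

Evening samples will form casein clots, which probably interfere with proteinase K, and will read about 1.6–2 cycles later. Straw could seem three- to fourfold cleaner with no real difference at all. Swapping shifts would spread the loss around without recovering the signal.

Have both technicians add EDTA before the first centrifugation. Their shared sheet should specify 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, mixed and then spun at 13,000 × g for 20 minutes at 4 °C. Give each person samples from both beddings, and ask them to record that every first pellet is unclotted.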